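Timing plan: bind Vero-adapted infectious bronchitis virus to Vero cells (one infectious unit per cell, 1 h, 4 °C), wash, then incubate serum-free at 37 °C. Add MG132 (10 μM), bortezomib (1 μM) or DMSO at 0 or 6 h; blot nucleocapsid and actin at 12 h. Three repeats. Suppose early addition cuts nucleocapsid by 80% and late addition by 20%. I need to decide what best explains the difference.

The early group gets 12 hours of drug and the late group only six, and the blot includes nucleocapsid made before late addition. Could a block acting throughout infection therefore mimic an early one? That would require most of the 12-hour nucleocapsid to be present by 6 hours, or the drugs to act very slowly. Neither is likely. Nucleocapsid should still be rising steeply at 6 hours, and these doses inhibit proteasomes within roughly an hour. A strong block of ongoing viral synthesis should therefore remove much more than 20%.

The best explanation is that a proteasome-dependent step falls mainly in the first six hours. Attachment is excluded because binding precedes treatment. MG132 also inhibits cathepsins, but the same pattern with the more selective bortezomib points to the proteasome.

Candidates are internalisation, endosomal trafficking, uncoating and the start of RNA synthesis, which these two time points cannot separate. The remaining 20% could reflect a smaller later requirement or reduced second-round infection. Additions at 1, 2 and 4 hours would narrow the window.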